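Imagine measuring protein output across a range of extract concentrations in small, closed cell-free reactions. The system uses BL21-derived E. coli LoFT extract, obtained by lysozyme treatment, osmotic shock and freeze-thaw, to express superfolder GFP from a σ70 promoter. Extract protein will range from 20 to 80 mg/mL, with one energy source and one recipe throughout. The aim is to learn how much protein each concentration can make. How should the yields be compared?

Write yield as Y(E, N), where E is extract concentration and N is the nucleoside triphosphate (NTP) multiple. Let N = 1 mean 1.0 mM each ATP and GTP plus 0.67 mM each CTP and UTP.

The optimum, Nopt, increases with E, probably through faster nucleotide consumption. A fixed recipe therefore measures two factors together:

Y(80, 1) / Y(20, 1) = [Y(80, Nopt) / Y(20, 1)] × [Y(80, 1) / Y(80, Nopt)].

The first factor is the comparison you want. The second is the penalty for using standard NTPs in dense extract. With creatine phosphate, the left side is about one fifth and the penalty is about one third, so much of the apparent loss is recoverable. The first factor still reaches little more than one at best.

Removing the penalty requires setting N separately for each E, since a high N throughout inhibits the dilute reference. Keep N = 1 at 20 mg/mL, use N = 2 at 80 mg/mL with creatine phosphate, and titrate between them for intermediate concentrations. With glucose, phosphoglycerate or phosphoenolpyruvate, titrate up to about N = 6. Compare the concentrations using each one's best yield.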